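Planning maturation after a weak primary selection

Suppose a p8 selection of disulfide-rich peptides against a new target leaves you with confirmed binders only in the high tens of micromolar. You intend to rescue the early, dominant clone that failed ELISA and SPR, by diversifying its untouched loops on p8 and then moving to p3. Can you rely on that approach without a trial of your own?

No. Such a clone can yield a submicromolar descendant, but the support is one EETI-II clone against Notch2, and success elsewhere is unestablished. Dropping it unexamined could also waste a good parent, so build the trial into the campaign.

1. Apply equal amounts of candidate and unmodified scaffold phage to wells with and without target. Wash, elute and titer with no amplification, so that the counts reflect recovery alone.
2. Retain the candidate if target raises its recovery and it outperforms the scaffold. Otherwise shelve it, as you have no evidence that it binds.
3. Start your best confirmed binder in parallel, since the same treatment might help it just as much.
4. Map both parents by single-position NNK scanning, sparing the cysteines, to guide library design.
5. Select on p8 from separate libraries with untouched loops fully randomized or original loops softly randomized, so that both can contribute improvements. Then diversify and select the leading clones on monovalent p3.
6. Measure several folded synthetic peptides from each lineage by SPR, and commit to the lineage that supplies the tightest binder.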